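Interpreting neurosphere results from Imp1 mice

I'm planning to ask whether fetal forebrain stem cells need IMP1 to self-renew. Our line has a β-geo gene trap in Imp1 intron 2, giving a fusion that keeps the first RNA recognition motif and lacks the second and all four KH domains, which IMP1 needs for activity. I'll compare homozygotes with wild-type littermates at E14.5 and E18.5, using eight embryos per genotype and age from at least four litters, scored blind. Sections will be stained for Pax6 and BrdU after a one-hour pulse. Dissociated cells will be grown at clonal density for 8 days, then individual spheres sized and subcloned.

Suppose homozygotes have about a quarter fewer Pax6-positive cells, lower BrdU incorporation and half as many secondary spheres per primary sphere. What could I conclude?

Fewer Pax6-positive cells and lower BrdU incorporation would indicate a smaller, less proliferative progenitor population in vivo. The subcloning result addresses self-renewal more directly, since it asks how many sphere-forming cells each founder produced. Clonal density, blind scoring and littermate controls across several litters make a twofold difference persuasive, provided it holds with the embryo as the unit of analysis.

Because the allele makes a fusion protein, it is fair to ask whether that protein could cause the defect itself. It would have to compete for IMP1's target RNAs, interfere with IMP2 or IMP3, or be toxic. However, target binding and stable association with other IMP molecules on RNA depend mainly on the KH domains, and all four are missing. A lone RNA recognition motif offers little means of competing, and β-geo is generally well tolerated in mouse neural tissue. Loss of IMP1 activity is by far the likelier explanation.

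Your three measurements also fit together, since stem cells that make fewer copies of themselves should leave a depleted progenitor pool. Secondary spheres still form, so the requirement is partial.

You could conclude that fetal forebrain stem cells need IMP1 for normal self-renewal and for maintaining their numbers, with its loss roughly halving their self-renewal as measured in culture.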